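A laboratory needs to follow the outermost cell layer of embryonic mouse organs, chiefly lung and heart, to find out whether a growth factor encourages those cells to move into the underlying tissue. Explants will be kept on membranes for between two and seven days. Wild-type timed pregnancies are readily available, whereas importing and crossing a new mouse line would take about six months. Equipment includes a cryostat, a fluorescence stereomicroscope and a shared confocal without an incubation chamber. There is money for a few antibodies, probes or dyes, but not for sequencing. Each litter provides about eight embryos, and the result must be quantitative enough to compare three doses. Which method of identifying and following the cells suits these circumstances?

I would label the surface mesothelium and epicardium of wild-type organs with CCFSE, a fixable dye used for this purpose, then count labelled cells in cryosections. This needs neither a new line nor live imaging.

Dip intact E12.5 lungs or E11.5 to E12.5 hearts in dye before trimming, since cut surfaces will label too. Pilot around 20 to 40 µM in serum-free medium for 10 to 30 minutes at 37°C, then wash well. Section some immediately to confirm that only the outer layer is labelled. Fix the rest in 4% paraformaldehyde at 48 to 72 hours, because division dilutes the dye.

Split each litter across vehicle and three doses, two embryos each, using at least four litters. On the confocal, score five spaced sections per explant blind, avoiding the membrane side. Measure the fraction of labelled cells beneath the basement membrane, marked with laminin, and their depth. Analyse by explant, accounting for litter, and add EdU to check whether proliferation explains any increase. WT1 staining helps confirm surface identity at the start but cannot trace cells, as expression changes when they migrate. In lungs cultured for about a week, WT1 and ALDH1A2 may not reliably mark the mesothelium even without treatment. Shorter cultures may differ, so compare vehicle controls with uncultured lung before relying on either at your endpoint.

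CM-DiI may last better towards seven days, although it is patchier and dislikes detergent. Brief exposure to a GFP adenovirus is another good option if you can borrow one and have approval. Import Wt1-CreERT2 and a reporter only if long-term fate becomes the question.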